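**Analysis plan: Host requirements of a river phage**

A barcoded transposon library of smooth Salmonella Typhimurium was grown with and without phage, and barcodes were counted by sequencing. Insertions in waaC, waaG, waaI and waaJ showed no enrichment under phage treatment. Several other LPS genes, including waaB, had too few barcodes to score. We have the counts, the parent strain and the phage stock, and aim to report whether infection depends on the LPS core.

The four core genes that could be scored all give mutants without O-antigen. Such cells may be killed through a newly exposed protein even if the parent can be infected only through a core sugar. Barcode counts record survival regardless of entry route, so we will not read absent enrichment as core independence.

**Primary comparison.** We will construct ΔwaaB, which loses the branch galactose but keeps O-antigen, and compare it with the parent and a complemented strain. Silver staining must first show a parental O-antigen ladder, since partial loss could expose proteins too.

**Rough comparison.** We will rebuild ΔwaaG individually and compare it with ΔwaaL, which is rough with an intact core.

**Measurements.** Plating efficiency will be the test titre divided by the reference titre, with ΔwaaL as the reference for ΔwaaG and the parent for the others. Every strain, however sensitive, will also be assayed for adsorption, defined as 1 − (supernatant titre / cell-free control titre). Initial conditions will be 0.01 phage per cell and 20 minutes, refined by a parental time course.

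**Decision rules.**

- Resistance of ΔwaaB, reversed by complementation, will establish a galactose requirement regardless of the screen.
- Sensitivity of ΔwaaB will exclude that sugar alone, leaving main-chain requirements open.
- Weak adsorption with normal plating on ΔwaaG will suggest that the core aids attachment to rough cells.
- Resistance of ΔwaaL will indicate that O-antigen is required and make truncations uninformative. Increased sensitivity will identify O-antigen as a barrier.

**Supporting tests.** Galactose binding predicts that purified parental and complemented LPS will block adsorption and that ΔwaaB LPS will fail to. We will test this and delete candidate receptor proteins in smooth and rough cells. How often phages switch routes is unknown, so we will claim a switch only with this support.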